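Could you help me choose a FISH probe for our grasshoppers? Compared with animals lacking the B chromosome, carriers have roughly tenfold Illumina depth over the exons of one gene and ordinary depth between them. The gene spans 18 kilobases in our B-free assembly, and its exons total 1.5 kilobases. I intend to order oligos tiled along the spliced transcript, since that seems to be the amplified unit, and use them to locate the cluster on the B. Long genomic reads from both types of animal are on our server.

Hold the order until you have seen the target's structure. The B copies may contain introns too divergent for Illumina reads to align. In that case, your junction-spanning oligos would bind poorly, and you would be ignoring kilobases of sequence that could distinguish the B copies from the parent gene.

1. Compare carrier and noncarrier long reads using a genomic aligner. Extra depth continuing through variant-rich introns points to complete copies.

2. Separately, put candidate reads, including clipped and unmapped ones, through the splice-aware aligner GMAP. Reads with directly adjoining exons support retrocopies. Ordinary genomic settings can lose these reads, so an empty first search cannot rule them out.

3. Check that your model fits all the alignments and holds in another carrier, then build a consensus from the supporting reads.

4. If introns are present, tile that consensus, favoring divergent intron segments and masking repeats found elsewhere in the genome. If the exons are joined, your transcript-based design is appropriate.

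If the structure remains unresolved, keep every oligo within a single exon, where it should bind either kind of copy.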